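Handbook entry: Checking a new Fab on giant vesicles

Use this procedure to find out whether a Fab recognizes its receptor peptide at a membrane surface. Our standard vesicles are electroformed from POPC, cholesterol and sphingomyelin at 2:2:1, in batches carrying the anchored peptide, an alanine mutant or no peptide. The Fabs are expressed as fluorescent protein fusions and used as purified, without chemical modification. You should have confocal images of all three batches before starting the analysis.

1. Check what is attached to the Fab. Membrane-seeking aromatic groups can make it stick to bare, cholesterol-rich vesicles without any epitope, which calls for about 3 mol% PEG2000-lipid. Our Fabs carry no such groups, so keep the standard vesicles.
2. Divide equatorial membrane intensity by background for at least 20 vesicles per batch, because individual vesicles vary. A ratio of 1 means no detectable binding.
3. Compare the batches as usual. Signal confined to the intact peptide shows recognition, since the lipids are identical throughout.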